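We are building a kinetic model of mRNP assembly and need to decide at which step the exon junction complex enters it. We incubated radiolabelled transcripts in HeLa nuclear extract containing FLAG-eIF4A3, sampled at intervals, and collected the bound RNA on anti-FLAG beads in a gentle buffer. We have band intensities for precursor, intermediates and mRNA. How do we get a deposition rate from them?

RNA reaches those beads by two routes: eIF4A3 associates loosely with splicing complexes, or it clamps onto RNA and MAGOH–Y14 locks it shut. Your bands sum both, so fitting them could place deposition too early. Only the locked form survives 1% Empigen BB.

Repeat the time course without crosslinking, splitting each sample and including Empigen throughout binding and washing for one half. Fit the resistant signal. Confirm its timing with FLAG-Y14, which still recovers spliced mRNA despite binding indirectly. Recovery may not be lossless, so compare mRNA yields between halves first.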